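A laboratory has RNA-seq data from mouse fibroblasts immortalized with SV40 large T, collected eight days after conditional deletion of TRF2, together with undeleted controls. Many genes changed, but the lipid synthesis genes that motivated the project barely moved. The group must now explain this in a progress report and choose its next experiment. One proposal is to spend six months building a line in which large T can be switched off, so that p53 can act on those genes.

First find out whether p53 targets were induced in the samples already sequenced. The proposal assumes that they were silent, but large T only restrains p53 protein. Persistent signaling from many uncapped telomeres probably activates enough of it to drive transcription, so the expected outcome is target induction and arrest. Work through the decision as follows.

1. Rank all expressed genes by their signed test statistic, deleted versus control, and test for enrichment of the Hallmark p53 set and a senescence set.
2. Inspect individual targets. Expect Cdkn1a to be clearly up and Mdm2 to rise by a less predictable amount. Look for support from others, such as Gdf15, because Cdkn1a also has p53-independent inputs.
3. Check the line's Trp53 genotype, particularly if the targets are flat. Genetic loss would remove the reason to expect induction.
4. Verify that TRF2 and its partner RAP1 declined, and run a colony assay. Cells that escape deletion can overgrow their arrested neighbors and weaken every expression difference.
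5. Measure the size of the induction by quantitative PCR against undeleted controls.
6. Write the conclusion that these checks support. If the targets rose together, report that lipid synthesis transcripts changed little despite induction of p53 targets. If they stayed flat despite efficient deletion and an intact gene, inhibition by large T becomes a reasonable hypothesis to test.

When the targets are up, the stated reason for the six-month project no longer holds. A more direct next experiment is to delete TRF2 in nonimmortalized fibroblasts and measure the lipid genes there. This also addresses the possibility that large T dampens part of the response.

Word the report with care. The expectation of induction rests on limited evidence, and target expression alone does not prove dependence on p53. That claim would require removing p53 and repeating the measurement.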